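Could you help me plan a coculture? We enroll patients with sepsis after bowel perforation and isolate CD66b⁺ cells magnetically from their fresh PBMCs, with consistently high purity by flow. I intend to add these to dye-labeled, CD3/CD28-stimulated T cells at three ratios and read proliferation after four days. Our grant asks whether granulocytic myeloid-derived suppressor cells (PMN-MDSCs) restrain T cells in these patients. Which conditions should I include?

Build the experiment around separating your isolate, because it may hold two candidate suppressors. Besides CD66b-high granulocytic cells, selection in sepsis can recover CD66b-low CD14⁺CD15⁻ monocytic cells, which have an M-MDSC phenotype if HLA-DR is low. Your purity figure counts both, and suppression by the whole isolate could come from either.

First, make CD14 a required stain before and after the beads, together with CD66b, CD15, CD11b, CD33, HLA-DR and a viability dye. Quantify both populations on a CD66b versus CD14 plot of live singlets that includes monocytes. CD15 alone may resolve them poorly.

Next, sort CD66b-high CD14⁻ cells for your main arm. At matched ratios, run the unseparated isolate and, if numbers permit, the CD66b-low CD14⁺ cells. Include stimulated and unstimulated T cells alone. If you lack a sorter, remove CD14⁺ cells before CD66b selection and verify what remains.

Claim PMN-MDSC activity only if the granulocytic arm itself suppresses. Little is known about how large the monocytic share usually is, so let your first few stains guide how much blood you request.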